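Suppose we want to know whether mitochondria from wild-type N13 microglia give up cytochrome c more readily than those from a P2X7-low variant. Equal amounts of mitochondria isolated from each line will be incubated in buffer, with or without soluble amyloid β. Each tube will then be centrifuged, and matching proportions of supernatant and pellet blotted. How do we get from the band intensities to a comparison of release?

With intact N13 cells treated for a day, cytosolic signal can misrank these lines, probably because released protein is exported, or possibly because injured cells leak. Here the mitochondria are isolated, so everything released stays in the tube.

The total is therefore the supernatant signal, S, plus the pellet signal, P, and whatever P loses, S gains. It follows that:

percentage released = 100 × S/(S + P).

Subtract each line's buffer-only percentage to allow for release caused by handling. Then compare the lines on those values, using supernatant versus pellet as usual.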